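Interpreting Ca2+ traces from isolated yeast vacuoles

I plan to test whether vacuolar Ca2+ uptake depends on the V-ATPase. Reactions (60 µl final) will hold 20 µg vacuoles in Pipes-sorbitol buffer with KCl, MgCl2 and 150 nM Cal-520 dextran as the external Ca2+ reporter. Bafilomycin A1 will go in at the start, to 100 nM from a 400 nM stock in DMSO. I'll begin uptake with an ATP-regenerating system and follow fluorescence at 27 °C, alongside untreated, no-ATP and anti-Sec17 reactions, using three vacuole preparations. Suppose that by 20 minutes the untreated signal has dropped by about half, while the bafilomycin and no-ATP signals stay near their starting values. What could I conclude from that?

Let's follow a vacuole into the bafilomycin tube. To reach 100 nM from a 400 nM stock, we add a quarter of the final volume, which is 15 µl in 60 µl. Our vacuole is therefore sitting in 25% DMSO, roughly 3.5 M, while its untreated neighbour sees none. We would normally keep the solvent at about 1% or less.

In the first seconds, it meets a steep osmotic gradient and loses water, then swells again as DMSO enters. The solvent partitions into its membrane and changes lipid packing and protein hydration. When ATP arrives, it needs a working pump, a membrane tight enough to hold protons, and a working Vcx1 exchanger or Pmc1 calcium pump. At this concentration, DMSO is likely to compromise at least one of these over our 20 minutes, and it could also change the dye's response. So we could easily get a flat trace with no bafilomycin present.

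Would damage give itself away as a rise in external Ca2+? It might, but a vacuole with stalled transporters or a proton leak need not release much calcium, so a flat trace does not clear the solvent. Our no-ATP and anti-Sec17 vacuoles never experience the DMSO and cannot settle this either.

We could conclude that the fall in signal is ATP-dependent, consistent with Ca2+ uptake, but we could not attribute the block to V-ATPase inhibition. That dependence is plausible, but this comparison cannot establish it. Let's make a 20 µM stock and add 0.3 µl per reaction, through a master mix, giving 100 nM in 0.5% DMSO, and match that solvent in every condition. We can confirm loss of acidification with acridine orange in parallel. If the vehicle reaction still falls by about half while bafilomycin stays flat, we can conclude that net uptake depends on the V-ATPase under these conditions.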